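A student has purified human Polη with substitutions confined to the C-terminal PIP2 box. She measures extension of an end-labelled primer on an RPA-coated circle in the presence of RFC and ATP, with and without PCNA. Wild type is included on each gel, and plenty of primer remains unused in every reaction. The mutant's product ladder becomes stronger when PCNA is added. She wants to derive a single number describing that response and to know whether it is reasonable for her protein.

Each primer carries one label, so band intensity counts molecules. Let L be the background-corrected signal beyond a chosen length, and T the total lane signal. Both scale with the amount loaded, so F = L/T gives the extended fraction independently of loading.

F also depends on how much active enzyme was added. Comparing matched reactions of the same preparation, short of saturation, largely removes that dependence:

R = F(with PCNA) / F(without PCNA).

The expected direction follows from what happens at the primer end. A loaded clamp apparently obstructs it, and the internal boxes PIP1 and PIP3 overcome this. Polη lacking all three boxes therefore gives R below one, even with monoubiquitinated PCNA and an intact ubiquitin-binding domain. Her substitutions affect only PIP2, leaving both internal boxes available. The usual expectation of stimulation, with R above one, applies.

She should calculate R across replicates, confirm stimulation of wild type, and compare basal F with a reference preparation. Her stronger ladder is reasonable and can be reported as ordinary PCNA stimulation.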